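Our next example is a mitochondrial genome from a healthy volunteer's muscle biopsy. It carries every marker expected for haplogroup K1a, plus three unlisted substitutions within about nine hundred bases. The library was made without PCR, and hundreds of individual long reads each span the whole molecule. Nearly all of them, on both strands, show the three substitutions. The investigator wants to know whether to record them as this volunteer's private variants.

Rejecting this cluster as a sample mix-up would throw away good variants. That worry belongs to genomes stitched from separate PCR products, where either the odd piece or all the rest may come from someone else. There, you would retest both sides from the original DNA.

But look at these reads. Each covers a complete molecule, placing the three substitutions physically alongside the K1a markers. There were no separate fragments to exchange. So we make the usual checks of base quality and alignment, record the private variants, and report K1a.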